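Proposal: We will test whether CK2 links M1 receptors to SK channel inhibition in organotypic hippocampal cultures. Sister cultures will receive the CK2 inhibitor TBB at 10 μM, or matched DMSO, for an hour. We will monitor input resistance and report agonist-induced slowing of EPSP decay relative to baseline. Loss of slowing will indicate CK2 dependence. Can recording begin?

Review: Solvent effects are the obvious objection, but matched DMSO covers them. My concern is that one drug is being read through an outcome with several contributors, so whatever else it alters enters the verdict. Immunologists face this when clodronate liposomes, injected to remove abdominal macrophages, also destroy those in the liver, and the abdominal cells get all the credit.

Here the unintended contributor might be NMDA receptors. If TBB prolongs EPSPs beforehand, little further slowing may be possible, and you would infer CK2 dependence wrongly.

In acute slices, CK2 inhibitors can slow decay despite SK blockade, and TBB can erase the apparent agonist response while SK inhibition persists. Neither normalized values nor input resistance reveals this. The evidence is mixed across labs, so check your cultures by comparing raw time constants and applying TBB after apamin for 20–30 minutes.

Before starting, please make SK tail current the primary endpoint. Record it in TTX and XE-991 before agonist, during agonist and in 100 nM apamin. Claim CK2 dependence only if TBB preserves a larger apamin-sensitive fraction than DMSO does.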